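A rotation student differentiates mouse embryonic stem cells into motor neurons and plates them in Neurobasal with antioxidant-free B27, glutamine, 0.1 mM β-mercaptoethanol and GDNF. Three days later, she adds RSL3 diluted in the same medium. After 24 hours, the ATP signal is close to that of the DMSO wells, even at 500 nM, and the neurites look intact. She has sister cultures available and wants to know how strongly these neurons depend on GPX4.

**1. Does survival show that the neurons can do without GPX4?**

No. β-Mercaptoethanol (BME) can mask killing by RSL3, and choosing antioxidant-free B27 leaves that ingredient in place. BME is best known for converting cystine to cysteine and bypassing the transporter that erastin blocks. That makes it easy to dismiss when a drug acts directly on GPX4, yet it can protect against such a drug too.

**2. How should she repeat the experiment?**

The essential change is to treat cells without BME. After checking every ingredient for other thiols and antioxidants, she should divide one differentiation into arms with and without BME, keeping density and other supplements equal. The BME-free arm needs a gentle rinse, a full medium change and drug dilutions made without BME. Adding an equal volume of clean drug solution would leave 0.05 mM behind.

Both arms then receive twofold RSL3 dilutions from about 2 µM to below 1 nM for 24 hours. Each medium needs its own cell-free blanks and vehicle wells, and the latter must show that the neurons tolerate BME withdrawal.

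Percent viability is 100 × (treated − blank) / (vehicle − blank). Fold protection is the EC50 with BME divided by the EC50 without it. If the BME arm never drops to half viability, she uses the top dose as the numerator and reports a lower bound. Working doses come from the BME-free curve.

**3. What would make her conclusion secure?**

Death should be prevented by 1 µM ferrostatin-1 and accompanied by BODIPY-C11 oxidation, measured in GFP-free cells to avoid overlapping signals. For a drug-independent test, she can maintain GPX4 knockout cells in ferrostatin-1 and then withdraw it. Evidence for BME protection is limited and varies between laboratories, so her own paired curves must establish whether it occurs here.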